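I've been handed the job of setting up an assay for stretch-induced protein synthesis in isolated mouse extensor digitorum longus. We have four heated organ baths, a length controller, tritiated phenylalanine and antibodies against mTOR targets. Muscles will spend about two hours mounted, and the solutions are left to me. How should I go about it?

The response I want has to be manufactured, from supplies that I choose. A seemingly neutral background can withhold something necessary and silence such a response. Fly larvae flee yeast containing *Erwinia* on nutrient agar but stay put on plain agar, probably because underfed bacteria don't make the deterrent. A standard saline could be my plain agar, leaving me convinced that stretch does nothing.

Indeed, Krebs-Henseleit buffer can hide the synthesis increase in this muscle, even with glucose and 1× MEM amino acids added. Stretch still activates mTOR there, so antibodies can't tell me that a bath is good enough. I'll order DMEM with 25 mM glucose, use it from mounting through labelling, and swap it half-hourly. My first pilot must show higher incorporation in stretched muscles than in resting ones.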